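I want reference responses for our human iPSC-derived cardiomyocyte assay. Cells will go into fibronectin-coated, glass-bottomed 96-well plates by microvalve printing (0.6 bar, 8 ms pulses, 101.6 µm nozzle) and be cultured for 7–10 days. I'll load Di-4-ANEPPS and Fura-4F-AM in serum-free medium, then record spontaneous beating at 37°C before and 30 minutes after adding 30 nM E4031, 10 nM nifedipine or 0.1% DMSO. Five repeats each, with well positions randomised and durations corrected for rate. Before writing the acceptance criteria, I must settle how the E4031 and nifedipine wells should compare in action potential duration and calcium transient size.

Printing stress is shared by drug and vehicle wells, but it would not cancel if it changed channel expression and hence drug sensitivity. However, 0.6 bar through a roughly 100 µm nozzle is fairly gentle, and acutely damaged cells should be lost or recover over 7–10 days. Reversing either response would require major lasting changes, which is unlikely in regularly beating monolayers.

Dye loss and time in serum-free medium should be captured by DMSO wells. One effect that won't cancel is nifedipine's breakdown under light, including Fura's ultraviolet excitation. Brief exposure of a small field should at most weaken the response, so protect the solutions and keep the shutter closed between recordings.

Expect E4031 to prolong rate-corrected action potential duration, especially APD90, by blocking IKr, possibly with early afterdepolarisations. Nifedipine should shorten it and reduce calcium transient amplitude by partly blocking L-type channels. E4031 wells should therefore have longer action potentials and larger transients than nifedipine wells, relative to their baselines. Don't require E4031 to raise amplitude above vehicle, since it may change little. Set numerical limits from your vehicle-adjusted results, allowing for modest effects at 10 nM nifedipine, and score arrhythmic wells separately.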